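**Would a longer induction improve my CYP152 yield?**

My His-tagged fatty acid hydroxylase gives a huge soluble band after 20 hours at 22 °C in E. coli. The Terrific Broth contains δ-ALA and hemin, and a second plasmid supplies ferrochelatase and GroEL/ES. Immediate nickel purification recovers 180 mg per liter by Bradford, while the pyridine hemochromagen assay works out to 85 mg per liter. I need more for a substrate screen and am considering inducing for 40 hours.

**Best answer:** Look first at the gap between your assays. Bradford counts every enzyme molecule, whereas hemochromagen counts heme, so 85/180 implies about 47% occupancy. The cells already make more protein than they load, and a longer induction may not close that gap.

Spend the extra time after lysis instead. Once you have removed debris and precipitated nucleic acids with 0.1% (v/v) polyethylenimine, add hemin equal to **2% of the total protein mass in the cleared lysate**. For 30 mL at 15 mg/mL, that is 9 mg. **Let it bind for 16 hours**, then centrifuge and proceed to your nickel and desalting columns.

Some protein may precipitate overnight, but you should still recover around 1.5-fold more holoenzyme. Occupancy tends to stall near 75%, so skip any second round on the purified material.

The dose and timing have had little testing. Run an untreated aliquot in parallel and compare both loading and total activity. A fatty acid-induced shift toward 390 nm, together with turnover per heme, will help show that the added cofactor is functional.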